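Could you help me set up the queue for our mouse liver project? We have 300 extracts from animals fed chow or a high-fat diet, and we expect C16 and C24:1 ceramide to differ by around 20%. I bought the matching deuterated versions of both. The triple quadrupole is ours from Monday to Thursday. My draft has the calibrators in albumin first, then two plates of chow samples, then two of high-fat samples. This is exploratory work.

Your draft could manufacture a diet effect. Ceramide calibration slopes can move over four days despite matched deuterated standards. Results are then multiplied by roughly the current slope divided by Monday's, which could mimic or erase your expected difference. I would plan it this way.

1. Most importantly, put a complete calibration series on all four plates, evenly spaced, and add one at the end.
2. Randomise both diets across the queue, and spread six pooled liver QCs through each plate.
3. Regress area ratio R on concentration C for each series, using R = a + bC and 1/C weights. Keep fits with r² above 0.99 and six or more calibrators within 25% of nominal.
4. Read every extract and QC from the passing curve injected nearest to it, as C = (R − a)/b.
5. Chart slopes and QCs over the week. Before comparing diets, confirm that QCs are level, without jumps between curves, and have a CV of 25% or less.

Also calculate that CV using Monday's curve alone. The drift's cause and usual direction are unsettled, so this shows what correction achieves on your instrument.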